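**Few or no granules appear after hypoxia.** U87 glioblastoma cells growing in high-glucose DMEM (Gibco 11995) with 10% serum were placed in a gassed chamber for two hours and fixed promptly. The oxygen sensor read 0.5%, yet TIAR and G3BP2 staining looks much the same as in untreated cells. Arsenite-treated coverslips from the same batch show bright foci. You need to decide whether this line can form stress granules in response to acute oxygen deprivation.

**Suspect the medium first.** This DMEM contains 1 mM sodium pyruvate, which can keep hypoxic cells from making granules. Its antioxidant activity may be the reason, although that is unproven. The arsenite result shows that your antibodies work, but cannot tell you whether the medium allows a hypoxic response. Degassing the medium leaves the pyruvate behind, and both Neurobasal and DMEM/F12 contain it too.

**Repeat the experiment as follows.**

1. Prepare three media, each with 10% serum: your current DMEM, pyruvate-free high-glucose DMEM with glutamine, and the latter supplemented with 1 mM sodium pyruvate.
2. About an hour before exposure, rinse the cells and feed them their assigned medium. Set up identically treated hypoxic and normoxic sets in triplicate.
3. At the last moment, aspirate half of each well's medium to shrink the reservoir of dissolved oxygen.
4. Purge the chamber for ten minutes until oxygen is under 1%. Plain nitrogen works, but 5% CO2 steadies the pH. Expose for two hours in all, purging again after the first.
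5. Fix without delay, as reoxygenated cells lose their granules in 15–30 minutes.
6. Count cytoplasmic foci where TIAR and G3BP2 coincide, sampling around ten fields and 100 or more cells for each condition and replicate. Give the percentage of cells affected and the number of granules per affected cell.

**Compare the three media.** If hypoxic granules appear without pyruvate and are lost when it is put back, your original result was a false negative. A responsive line may show them in most cells. If normoxic cells also have granules, look for handling stress. Once the response is clear, use the briefest exposure that preserves it.

Support for this effect is narrow, so titrate pyruvate in your own line, and do not assume that it applies to chronic hypoxia or other stresses. If behavior in ordinary growth medium matters to your project, retain that condition and report its pyruvate concentration.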